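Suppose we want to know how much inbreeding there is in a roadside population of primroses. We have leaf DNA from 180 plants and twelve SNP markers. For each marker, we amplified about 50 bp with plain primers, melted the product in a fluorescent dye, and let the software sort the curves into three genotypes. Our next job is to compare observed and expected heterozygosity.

Before counting, overlay each marker's curves and ask whether its heterozygotes share one shape. A variant beneath a primer, even at the 5' end, can delay copying of that chromosome. The heterozygote then resembles the homozygote for the well-matched allele, and your miscalls look like inbreeding. Evidence for the 5' effect is limited, so check. If a second shape survives repetition, use outside primers to sequence about 500 bp from an odd heterozygote, an ordinary one and a homozygote. Replace any marker whose primer sites vary, and only then estimate inbreeding.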